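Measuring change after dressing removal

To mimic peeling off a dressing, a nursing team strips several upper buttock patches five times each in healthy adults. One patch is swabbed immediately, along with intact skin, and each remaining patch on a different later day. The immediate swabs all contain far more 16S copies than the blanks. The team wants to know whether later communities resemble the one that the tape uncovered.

Freshly stripped skin makes a poor reference when the tape has removed nearly all its bacteria, as happens here at around 15 strips. That calls for a separate baseline at about 10. These patches received only five, and their signal clearly exceeds background, so the immediate swab is a valid reference. Proceed as usual, computing weighted UniFrac from each later sample to that person's freshly stripped and intact samples. Depth limits are not consistent between laboratories, so repeat the comparison with blanks whenever you use this design.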